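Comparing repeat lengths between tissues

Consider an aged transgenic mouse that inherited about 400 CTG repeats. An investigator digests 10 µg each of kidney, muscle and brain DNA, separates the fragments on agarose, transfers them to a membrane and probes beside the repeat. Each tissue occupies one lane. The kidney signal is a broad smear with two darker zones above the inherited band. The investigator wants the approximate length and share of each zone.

Before measuring features within a smear, ask how many original molecules produced them. When long expanded repeats are amplified by PCR, local peaks can differ in position and height from tube to tube, possibly because only a small fraction of the templates is copied. Such peaks must be matched across independent reactions for each animal and reported with their reproducibility.

Here the probe detects genomic fragments directly. Ten micrograms represents more than a million mouse genomes, and there is no amplification through which a few could dominate the signal. Ordinary densitometry of one good lane per tissue is therefore appropriate.

Confirm that digestion was complete, transfer was even and the exposure is unsaturated. Subtract the background, plot intensity along the lane, and size the center of each zone against the ladder. Subtract the flanking DNA length in base pairs and divide by three to obtain repeat number. Divide each zone's integrated intensity by the total transgene signal to estimate its share. Round both figures to reflect the modest resolution of a blot.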